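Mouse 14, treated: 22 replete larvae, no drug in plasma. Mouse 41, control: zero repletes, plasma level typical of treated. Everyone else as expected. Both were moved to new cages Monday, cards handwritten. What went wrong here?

Most likely the two mice, or their cards, were swapped on Monday. The numbers 14 and 41 are easily transposed, and each animal's tick count agrees with its plasma. A tube mix-up alone wouldn't explain the ticks.

There are three possibilities to check, in this order:

- The identities were switched at the cage change. Compare ear marks, tags or chips with the enrollment record, or use sex and weight history if they're unmarked. A mismatch with the cards confirms it, and you can relabel.
- The wrong mouse was dosed. If the animals match their cards, check the dosing log and the weight used to calculate the dose, and record any misdosing as a deviation.
- The numbers were transposed in the records. Compare the spreadsheet with the original allocation list and bench sheets, and make a dated correction.

Photograph both cards before changing anything, hold any further dosing of these two, and tell the study lead. Fresh plasma, if your protocol allows and the drug persists, will show which animal was exposed.

If independent evidence confirms a swap, analyze them under their true identities. Otherwise, keep them as assigned and also show the analysis without both, since reassigning on results alone invites bias. In future, use permanent marks and printed cards, and move one cage at a time.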